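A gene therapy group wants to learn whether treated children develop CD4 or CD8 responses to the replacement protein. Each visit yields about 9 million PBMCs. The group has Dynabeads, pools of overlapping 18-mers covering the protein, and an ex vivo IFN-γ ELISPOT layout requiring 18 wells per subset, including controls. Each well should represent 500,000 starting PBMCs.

**How can one sample fill both layouts?**

Splitting it for two depletions provides just nine wells each. Instead, rock all the cells with anti-CD8 beads, five to ten per expected CD8 cell, for 20 minutes at 4°C. Collect the free cells on a magnet and clear them again for the CD4 assay. Wash the captured cells twice for the CD8 assay, leaving the beads on. Bring each fraction to 1.8 ml, plate 100 µl per well, and incubate with peptide for 24 hours.

**Would anti-CD4 beads serve equally well?**

They probably would not. Captured CD8 cells yield about as many spots as CD4-depleted PBMCs, likely by presenting peptide to each other. Captured CD4 cells may lose around two-thirds of their response, perhaps for lack of accessory cells.

**How much peptide does each fraction need?**

CD8 wells need 3.3 µg/ml per peptide, because their responses to 18-mers fade at lower doses. CD4 wells get 0.33 µg/ml, because the higher dose may reduce counts roughly threefold. Neither CD4 penalty is firmly established, so compare doses and preparations in known responders before using the children's samples.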